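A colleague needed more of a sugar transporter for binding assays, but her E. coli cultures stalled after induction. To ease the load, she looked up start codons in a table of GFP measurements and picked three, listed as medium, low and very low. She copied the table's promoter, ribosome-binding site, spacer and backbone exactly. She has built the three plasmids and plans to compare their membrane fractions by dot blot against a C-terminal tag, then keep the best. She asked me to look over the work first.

Lowering translation is sensible, but the labels on these plasmids describe GFP. On another gene, a start codon's strength can shift severalfold and change rank, even among the common starts. Copying the upstream sequence does not prevent this, probably because the coding region also affects mRNA folding and may offer other starts. Her three constructs could all miss the useful range, while a codon listed as dead might be ideal.

The main change I recommend is to randomize the transporter's own start codon and select on yield.

1. Read the first few codons for other in-frame starts, which could keep expression going whatever she substitutes.
2. Amplify the gene with a primer carrying N, meaning any base, at all three start positions. Clone it, and sequence the pool to confirm that the four bases are evenly represented.
3. Pick about 100 colonies. If a fraction f of variants is acceptable, the chance of including one among n colonies is 1 − (1 − f)^n. That is 99% if three of the 64 codons would serve, and 79% if only one would. Many clones may express nothing.
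4. Measure culture density and membrane-associated transporter, with the original plasmid on every blot. Rank the clones by yield per volume of culture, using dilutions to keep the signals in range.
5. Sequence the best clones, including any with unfamiliar starts, then rebuild and retest them. Confirm full-length protein by western blot and check that it binds its sugar. A strong signal alone does not prove that translation begins at the new codon.

If membrane preparations limit her to a few samples, she can rank the standard start and its nine single-base variants on the transporter. The evidence for this approach comes from only a few E. coli genes, and it does not establish that the full pool beats a smaller one.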